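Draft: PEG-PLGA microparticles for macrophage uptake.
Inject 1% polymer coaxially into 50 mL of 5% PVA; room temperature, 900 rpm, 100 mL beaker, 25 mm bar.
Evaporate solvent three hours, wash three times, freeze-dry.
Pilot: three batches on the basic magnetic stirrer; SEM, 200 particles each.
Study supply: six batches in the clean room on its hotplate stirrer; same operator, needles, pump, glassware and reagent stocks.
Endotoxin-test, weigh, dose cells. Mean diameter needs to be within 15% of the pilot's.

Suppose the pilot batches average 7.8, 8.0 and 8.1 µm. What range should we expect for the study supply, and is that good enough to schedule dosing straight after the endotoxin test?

Those three means average about 8.0 µm, which makes your acceptance window roughly 6.8 to 9.2 µm. Their standard deviation is only about 0.15 µm, so further batches on the same stirrer would probably fall between about 7.2 and 8.7 µm, allowing for having only three to judge from.

Whether that range transfers depends on what changes in the clean room. Keeping the operator, needles, pump, glassware and stocks removes most of the usual differences in injection, geometry and formulation. The stirrer does change, however, and it supplies the shear that breaks up the droplets. If the same bar really turns at 900 rpm in the same liquid at the same temperature, the make of the plate is irrelevant. But the draft gives only a setting. A basic stirrer's dial may be approximate, and a hotplate has a different magnet and gap, so the bar may wander or lose coupling in viscous 5% PVA. With the heater off, temperature worries me less.

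For turbulent breakup, diameter scales roughly as speed to the power of minus 1.2. That is only a guide in a small beaker, but it suggests that a true speed difference of 11 to 15% could use up your whole tolerance. Such a difference is plausible between two uncalibrated instruments, and it would shift all six batches together. The pilot's tight agreement says nothing about that shift, because every pilot batch shared one stirrer.

Nothing downstream would catch it, either. Endotoxin testing and weighing are blind to size, while particles 20% larger would give about 40% fewer particles per milligram and could be taken up differently.

The supply may well come out near 8 µm, but these data cannot give it a defensible range. Make the first clean-room batch and size 200 particles by SEM before making the other five. If its mean is comfortably inside 6.8 to 9.2 µm, finish the supply and dose after the endotoxin test. If it is marginal or outside, adjust the speed and size a new batch before booking the cells.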